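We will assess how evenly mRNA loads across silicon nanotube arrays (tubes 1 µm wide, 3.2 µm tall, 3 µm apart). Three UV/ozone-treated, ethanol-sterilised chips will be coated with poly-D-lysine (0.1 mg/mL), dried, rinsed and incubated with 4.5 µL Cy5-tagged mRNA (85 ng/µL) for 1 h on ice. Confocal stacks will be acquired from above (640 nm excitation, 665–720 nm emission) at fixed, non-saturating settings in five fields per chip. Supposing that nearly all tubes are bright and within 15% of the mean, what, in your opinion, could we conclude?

Your detector will record any far-red light from the tubes, so I would first ask whether they could look bright without mRNA. Silicon reflects strongly, and porous or nanocrystalline silicon can luminesce in this range. Either could give a very regular pattern. However, your emission window starts 25 nm beyond the laser line, so normal filters should reject reflection well, and ordinary etched silicon at these dimensions emits very little. Poly-D-lysine also contributes almost nothing at 640 nm.

Against that background, you are applying about 380 ng of mRNA. For a transcript of around a kilobase and a chip carrying around a million tubes, that is roughly several hundred thousand molecules available per tube. Even a small captured fraction should give a strong Cy5 signal, allowing for some quenching near silicon. Without mRNA, I would expect nearly dark tubes at the same settings. A coated chip given buffer alone would confirm this cheaply, and would matter more if your fabrication deliberately makes the walls porous.

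The other issue is where the signal sits. Viewed from above, a vertical wall contributes fluorescence throughout the depth of the focal volume, so tubes can outshine the floor even with identical surface coverage. A 1 µm tube is also small enough that inner and outer wall signals will be hard to separate. This limits claims about filling or preferential loading, but it affects identical tubes similarly and should not conceal substantial differences between them. At 3 µm spacing, neighbours are readily resolved.

I think you could conclude that labelled mRNA is associated with nearly all tubes and is evenly distributed, to about 15%, across the sampled fields of the three chips. If those fields include centres and edges, that reasonably supports uniform loading across the arrays. It would not establish the absolute amount, whether the mRNA is inside the lumens, or whether it remains intact and releasable.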